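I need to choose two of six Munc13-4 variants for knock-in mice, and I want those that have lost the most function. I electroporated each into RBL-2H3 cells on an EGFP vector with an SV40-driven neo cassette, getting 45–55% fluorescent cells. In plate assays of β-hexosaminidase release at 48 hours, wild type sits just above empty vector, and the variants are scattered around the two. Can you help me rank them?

Your wild type, a known enhancer, barely exceeds the vector in wells where only half the cells express it. The other half secrete normally and compress the range in which you are ranking, so noise could decide which mice you make.

Repeat the experiment using that neo cassette. G418 can raise positivity to almost 90% within a day, which fits your present schedule.

1. Electroporate at least double the cells for every construct, including empty vector.
2. Allow 24 hours in drug-free complete medium, followed by 24 hours in 0.6 mg/ml G418.
3. Remove dead cells, seed equal viable counts and sensitize with IgE.
4. Measure released enzyme as a fraction of the total, with and without antigen.

The approach has not been widely validated, so check each construct's green fraction by cytometry and its protein level by blotting. Titrate the drug if enrichment is poor.

Only when wild type clearly separates from vector should you score each variant as (variant − vector)/(wild type − vector). Choose variants that score consistently low across independent electroporations.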